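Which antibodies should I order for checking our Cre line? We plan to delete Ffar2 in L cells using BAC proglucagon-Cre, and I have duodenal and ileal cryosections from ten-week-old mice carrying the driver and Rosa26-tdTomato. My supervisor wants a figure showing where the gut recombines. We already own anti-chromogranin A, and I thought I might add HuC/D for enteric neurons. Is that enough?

**Best answer:** Order GLP-1, vimentin and α-smooth muscle actin. This driver also labels hormone-negative mesenchymal cells in villus cores, which appear after birth and can apparently cause a knockout phenotype, although that evidence concerns only a tumour suppressor. Your panel would leave them unidentified, even with CD45 added. You need both mesenchymal markers, since either alone misses some cells. Score lamina propria separately from epithelium across many villi, looking for clustered, red, GLP-1-negative spindle cells. Report specificity as red GLP-1-positive cells divided by all red cells, including stroma.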